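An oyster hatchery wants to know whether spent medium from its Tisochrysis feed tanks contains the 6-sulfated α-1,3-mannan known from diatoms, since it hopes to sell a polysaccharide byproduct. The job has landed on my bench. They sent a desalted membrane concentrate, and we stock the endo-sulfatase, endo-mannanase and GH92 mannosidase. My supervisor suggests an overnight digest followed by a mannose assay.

That shortcut could miss mannan that is there. Diatom exudate can silence active enzymes until it is chromatographically purified. Whether this alga's exudate does so is uncertain, but its concentrate also retains other polymers. I will run anion exchange first, find the mannose-rich salt fractions by acid hydrolysis, and desalt those for digestion. I will add exo-acting mannose-6-sulfate sulfatase too, because our three enzymes leave most of the mannose sulfated. Any negative remains inconclusive until pure mannan added to the purified fraction gives the same gain as in buffer.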